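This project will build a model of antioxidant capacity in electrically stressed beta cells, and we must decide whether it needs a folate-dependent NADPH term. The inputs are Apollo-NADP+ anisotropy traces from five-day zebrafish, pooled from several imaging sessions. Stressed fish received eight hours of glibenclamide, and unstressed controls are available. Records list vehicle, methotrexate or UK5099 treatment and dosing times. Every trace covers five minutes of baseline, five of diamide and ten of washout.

These traces arise from both the making of NADP+ and its reduction, since anisotropy falls as free NADP+ rises. Stress apparently enlarges the pool. Brief methotrexate leaves the addition oxidised, while prolonged methotrexate may prevent it by inhibiting NAD kinase. Pooling the exposures could therefore wrongly eliminate the folate term.

We will first classify fish by exposure time. The primary contrast will be final-hour 50 µM methotrexate versus same-session vehicle, both after the full eight-hour stress. If that arm is missing, we will collect it before modelling. Continuous exposure will be analysed separately and cannot justify omitting folate.

The primary outcome will be anisotropy at 20 minutes minus anisotropy at 5 minutes. Phases will be fitted separately with free plateaus, and time to half of each fish's own recovery will be secondary. We will check baselines, diamide drops and slowing by UK5099.

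A stress-specific plateau deficit will support including folate even if half-time is unchanged. Pool expansion will remain a labelled assumption until NADP pools are measured.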